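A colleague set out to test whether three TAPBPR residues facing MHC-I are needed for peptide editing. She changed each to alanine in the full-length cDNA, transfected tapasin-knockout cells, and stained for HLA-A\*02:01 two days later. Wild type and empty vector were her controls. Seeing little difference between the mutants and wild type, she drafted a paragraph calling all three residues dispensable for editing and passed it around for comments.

The conclusion does not yet follow, because a mutant unable to edit could give the same staining. TN6 illustrates the problem: it does not bind folded MHC-I, but overexpressed with the native membrane segment and tail, it restores surface HLA-A\*02:01 broadly as wild type does. The probable reason is that TAPBPR held in the ER and Golgi also assists incompletely folded molecules.

She should repeat the experiment with the luminal domains attached to the HLA-G transmembrane domain, so that they reach the cell surface. Wild type and TN6 belong in both the old and new formats. For each format, she should calculate (mutant − vector)/(wild type − vector), and she should record total and surface TAPBPR.

The alanine mutants become interpretable once the wild-type chimera rescues and the TN6 chimera sits near zero. Support for this pattern is limited to overexpression in one line, so her own controls must show it. She can then confirm her assignments by measuring peptide exchange with purified ectodomains. For now, the draft should say only that the substitutions preserve rescue by full-length TAPBPR.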